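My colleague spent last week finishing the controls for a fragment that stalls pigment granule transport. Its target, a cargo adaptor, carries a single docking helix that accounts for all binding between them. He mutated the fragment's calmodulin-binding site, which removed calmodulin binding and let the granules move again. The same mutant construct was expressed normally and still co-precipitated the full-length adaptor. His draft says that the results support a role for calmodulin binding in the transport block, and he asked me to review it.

His reading is sound. A full-length partner can give false reassurance when it offers several contacts, because one can maintain the pull-down after another is lost. This adaptor has only the docking helix, so recovering it shows that the relevant contact survives. A panel of adaptor deletions would have no hidden second contact to uncover. I recommend keeping the control and the conclusion as written. He should describe adaptor association as retained, without suggesting that the blot measures its strength.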